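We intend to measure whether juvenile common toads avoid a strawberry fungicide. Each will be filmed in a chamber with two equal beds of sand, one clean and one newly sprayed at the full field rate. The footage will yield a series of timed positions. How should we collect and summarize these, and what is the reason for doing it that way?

Each position falls on treated sand, clean sand or an excluded boundary strip. Summing gives each toad's occupancy, 100 × treated time / (treated time + clean time). If untreated chambers show no side bias, indifference predicts 50%, which is the reference for a Wilcoxon signed-rank test.

Occupancy is an average over the window filmed, so an hour represents a day only if the two averages agree. For avoided products they don't. The first hour gives roughly half, while the day typically gives a quarter or less. An early null result therefore describes only itself.

The discrepancy is known, but its cause is unsettled. Toads may need longer to settle and sample both beds, or a daytime hour may miss what they do at night. A full day covers both possibilities, whereas a few hours or one night-time hour isn't known to suffice.

Sparse sampling preserves the average. Positions every 15 or 60 minutes give group means within about one percentage point of continuous tracking, though borderline effects can lose significance. Film for about 24 hours, with infrared after dark, and score at either interval.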